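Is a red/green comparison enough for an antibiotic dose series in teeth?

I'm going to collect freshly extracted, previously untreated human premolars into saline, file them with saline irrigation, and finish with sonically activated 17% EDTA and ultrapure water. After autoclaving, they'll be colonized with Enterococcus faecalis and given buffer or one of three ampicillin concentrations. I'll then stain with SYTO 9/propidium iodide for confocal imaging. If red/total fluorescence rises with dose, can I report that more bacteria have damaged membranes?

Best answer: Yes, that is the right reading for this design.

The time to distrust red in a root canal image is when the dentin has been exposed to sodium hypochlorite as well as EDTA. Human root dentin prepared with that pair fluoresces red after staining even when no bacteria were added, and background also turns up when hypochlorite is the test irrigant in EDTA-prepared roots. The tooth then contributes to red/total, which may make a treatment look more lethal than it is.

Your teeth never meet hypochlorite. They go from extraction into saline, are filed with saline, and receive only buffer or ampicillin as the treatment. Whatever it is about hypochlorite-treated dentin that produces the extra red, the exposure responsible is missing from your experiment. In fact, saline, activated EDTA and ultrapure water make up the preparation recommended for avoiding the problem, and bacteria still colonize dentin after it.

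Go ahead as planned. Compute red/(red + green), average the fields for each tooth, and compare the three doses with the buffer group.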